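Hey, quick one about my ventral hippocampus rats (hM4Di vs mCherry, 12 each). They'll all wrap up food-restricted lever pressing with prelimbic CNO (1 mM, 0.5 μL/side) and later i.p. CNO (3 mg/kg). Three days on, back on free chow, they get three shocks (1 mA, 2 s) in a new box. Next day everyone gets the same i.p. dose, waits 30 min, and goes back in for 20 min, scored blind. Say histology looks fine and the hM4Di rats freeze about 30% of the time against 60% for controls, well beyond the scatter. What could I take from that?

You could conclude that activity in the targeted ventral hippocampal neurons supports the expression of contextual fear, measured as freezing. Inhibiting them at test roughly halved it.

The timing is what points to expression. The rats learn and consolidate overnight without drug, and CNO only comes on board for the test. Your mCherry rats get the same dose, which covers effects of CNO or its conversion to clozapine that don't involve hM4Di, and they share the surgery, food restriction and lever training.

The one part of their history I paused over is that only the hM4Di rats had neurons inhibited during the lever work. For that to explain the gap, it would have to weaken fear learning three days later. But CNO and the clozapine formed from it clear over hours, and hM4Di inhibition fades on a similar timescale. Those were brief manipulations in a food task in a different box, so there is little reason to expect a lasting deficit, especially one big enough to halve the response to three 1 mA shocks. I'd treat the groups as starting conditioning on an equal footing.

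Since i.p. CNO reaches all the expressing neurons, the result applies to that population as a whole and doesn't single out the prelimbic projection. I'd write it up as "chemogenetic inhibition of ventral hippocampus reduced the expression of context-conditioned freezing."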